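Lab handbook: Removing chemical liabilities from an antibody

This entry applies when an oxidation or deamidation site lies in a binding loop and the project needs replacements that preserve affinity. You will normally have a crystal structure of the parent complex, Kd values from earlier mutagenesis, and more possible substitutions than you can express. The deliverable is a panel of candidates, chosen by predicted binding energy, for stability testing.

A modeled complex's score reflects its builder too, even after minimization, side-chain repair and averaging.

1. Model the parent and measured variants about twenty times each in both Rosetta and Modeller. Match template and minimization to isolate the builder's effect.
2. Correlate mean scores with RT ln Kd for both builders before discarding any score. Correlations can differ twofold, although evidence is sparse and your antibody may differ.
3. Confirm the best pairing on withheld variants, because selection flatters winners.
4. Use it to pick a broad panel, because single predictions often miss.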